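A score that responds to an incidental trait flatters whichever samples have most of it.

In tumour spheroids, the dye LysoTracker Deep Red might be taken to report stress. But it labels the living outer layers, so total fluorescence follows the amount of viable tissue, and large untreated spheroids outshine drugged ones.

Likewise, the halo around a bacterial colony on oil-misted agar is used to rank surfactant activity. Its width also reflects how far the molecules travel, which is probably why a strain with a weaker extract can come first. Both readouts count something extra.

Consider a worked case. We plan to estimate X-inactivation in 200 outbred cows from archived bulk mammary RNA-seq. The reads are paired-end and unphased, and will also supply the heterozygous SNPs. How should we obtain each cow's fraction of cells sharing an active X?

The natural score is the X-linked allelic ratio. Its counterpart to tissue amount or molecular reach is imbalance across all chromosomes, found in some public cattle samples and still unexplained. Those cows would be wrongly ranked as highly skewed.

Even a precise ratio, uniform along the X and filtered for reference bias, therefore needs an internal control. Correct mapping bias, require ten reads per allele, and exclude pseudoautosomal and escape regions. Fold each reference fraction as max(r, 1 − r), and fit a folded normal to at least ten SNPs. Process two autosomes matched to the X in size identically, and discard the cow's sample if either gives 0.60 or more.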